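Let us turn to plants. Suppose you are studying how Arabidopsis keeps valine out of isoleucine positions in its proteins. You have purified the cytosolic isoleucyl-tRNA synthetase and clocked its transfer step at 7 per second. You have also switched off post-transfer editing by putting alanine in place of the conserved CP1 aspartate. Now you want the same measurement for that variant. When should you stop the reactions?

Later than you might think. The two active sites are far apart, yet this change can slow synthesis. Transfer escapes in *E. coli*, but that enzyme is a poor guide to others. Direct evidence of slower transfer comes from just one orthologue, so for our plant we allow anything from unchanged to fivefold slower and let the protein tell us. Steady-state charging cannot settle it, because product release may be limiting.

Load the enzyme with adenylate, then add limiting labelled tRNA. Stop one reaction at three wild-type half-lives, here 0.3 seconds, and another at forty, here 4 seconds. Their background-corrected ratio, f, gives k = −ln(1 − f)/t, where t is the earlier time. Unchanged transfer gives an f around 0.88, whereas a threefold slowdown gives one half.

Now spread five points, doubling each time, from a quarter of the new half-life to four half-lives. Fit a single exponential with an offset, make sure it levels off, and check that twice as much enzyme gives the same rate constant.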